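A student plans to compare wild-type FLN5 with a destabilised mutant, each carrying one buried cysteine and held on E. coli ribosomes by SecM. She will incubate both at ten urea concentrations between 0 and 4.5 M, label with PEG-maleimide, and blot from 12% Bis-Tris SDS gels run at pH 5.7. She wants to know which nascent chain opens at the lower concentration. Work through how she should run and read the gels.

Question 1. Can she measure all lanes at the heights seen without urea?

No. Peptidyl-tRNA from these complexes travels further after intermediate urea, even in SDS. Fixed boxes would lose signal, and the dip could be mistaken for unfolding or proteolysis. She must locate the bands in each lane.

Question 2. Which control identifies the bands, and when is it prepared?

She digests part of every sample with RNase A and runs it beside the rest. Digestion follows incubation and quenching, because releasing the chain can alter folding. The undigested part runs higher and preserves the distinction between bound and released chains. The digested part runs level, showing that the dip depends on tRNA, although the nature of the change is unexplained.

Question 3. How does she compare the variants?

She divides labelled by total peptidyl-tRNA signal in each undigested lane. High urea dissociates ribosomes, and her control does not test their integrity. She therefore fits the points below about 3 M and asks which variant's labelled fraction rises first.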